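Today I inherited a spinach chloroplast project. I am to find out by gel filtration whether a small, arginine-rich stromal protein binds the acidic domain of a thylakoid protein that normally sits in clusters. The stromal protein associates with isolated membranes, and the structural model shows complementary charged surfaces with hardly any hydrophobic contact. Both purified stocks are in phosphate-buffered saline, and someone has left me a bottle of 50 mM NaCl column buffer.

What would keep these two together during a run? I have only one charged contact, with no neighboring copies to catch a departing partner. Salt will screen it while the column dilutes it. That bottle could be ten times too salty, and even 10 mM might lose most of the complex.

I will start with 5 mM NaCl in 20 mM HEPES at pH 7.2. Both stocks need dialysis, since just 3% saline in my mixture would roughly double the NaCl. Phosphate has to go too, as 20 mM would add over 40 mM ionic strength.

I'll ice the domain with two equivalents of stromal protein for five minutes, look for precipitate, and inject if it is clear. Leftover stromal protein may cling to the resin, but I can wash it off with salt later. My evidence must be both bands moving together on fraction gels, compared with each protein alone.

I can't assume such a thinly supported threshold fits my pair, so I'll step the salt upward afterward. I also want native mass spectrometry in 5 mM ammonium acetate to look for a defined complex without resin. Neither result would prove binding inside a chloroplast.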